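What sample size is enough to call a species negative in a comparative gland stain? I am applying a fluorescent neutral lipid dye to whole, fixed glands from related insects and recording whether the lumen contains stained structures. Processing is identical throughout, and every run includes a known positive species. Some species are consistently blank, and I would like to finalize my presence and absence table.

No number of intact glands is enough. A species' gland wall can keep dye out of every replicate while your positive control stains perfectly. Mark the blanks unknown, then puncture more glands and stain again, including the positive species. Check that the contents remain and image at the opening. Structures that stain for neutral lipid count as present. Record absence only when exposed material is also negative with a chemically different dye and label-free imaging shows nothing like the positives. How often walls exclude dye is poorly established, so check each blank species.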